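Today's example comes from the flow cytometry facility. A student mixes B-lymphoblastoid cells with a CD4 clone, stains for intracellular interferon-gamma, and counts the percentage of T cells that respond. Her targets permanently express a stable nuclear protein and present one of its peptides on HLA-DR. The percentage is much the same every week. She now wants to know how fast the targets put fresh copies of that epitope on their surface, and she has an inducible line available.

A steady percentage cannot tell her the rate, because fast and slow turnover can maintain the same display. She needs to start from zero. You might reach for the inducible line, but that starts the protein pool from zero as well. Class II feeds slowly on that pool, so she could spend days watching it fill. Changing the detector to a cytometer does nothing to remove that delay.

What she should do is keep the pool and clear the surface with acid. Many of you have learned that this works only for class I, since class II loads in acidic compartments. That reputation concerns washes of a few minutes. Twenty minutes in the cold can eliminate class II recognition too, and the cells can go on to present again.

First, she washes the targets in PBS and gently resuspends them in 0.131 molar citric acid and 0.066 molar disodium phosphate, pH 3.1. They stay on ice for twenty minutes. Next, she neutralises with excess complete medium, washes several times, and cultures them in parallel with untreated targets.

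She takes samples immediately, across day one, and on the following days. Each gets ten minutes in one percent paraformaldehyde, ten minutes in 0.2 molar glycine, and a wash, so that no new epitope arrives during the test.

Then she adds her clone, blocks secretion and stains as usual. Percentages hit a ceiling, so she titrates peptide on fixed targets to find a responsive range. At every time, she subtracts the percentage obtained with antigen-negative targets and divides the stripped value by the unstripped value.

That ratio must begin close to zero, or she adjusts the exposure. She also checks viability and verifies that stripped cells still present added peptide. These checks matter because the evidence is confined to a few epitopes in lymphoblastoid lines. Remember, too, that she is measuring recognition, which does not prove physical removal of peptide.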